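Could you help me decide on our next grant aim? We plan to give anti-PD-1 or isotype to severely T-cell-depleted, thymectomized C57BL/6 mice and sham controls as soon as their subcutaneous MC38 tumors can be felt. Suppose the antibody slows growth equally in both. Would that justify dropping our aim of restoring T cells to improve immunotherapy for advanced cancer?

Most people would drop the aim, but such tiny MC38 tumors can respond despite severe lymphopenia, hiding a deficit that can emerge in advanced tumors after chemoradiotherapy. Laboratories differ on whether larger tumors respond to antibody alone, so pilot several sizes in intact mice, including 100–200 mm³. Compare hosts at the largest responsive size, and try a harder setting if they still match. If advanced tumors resist even in controls, give chemoradiotherapy first, confirm that shams benefit from blockade, and conclude only about that combination. Keep the aim until you have this comparison.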